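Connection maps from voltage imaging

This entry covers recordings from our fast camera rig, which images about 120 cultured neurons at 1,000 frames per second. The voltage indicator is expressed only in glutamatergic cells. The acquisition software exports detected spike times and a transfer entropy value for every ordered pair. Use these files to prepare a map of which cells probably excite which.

The exported values have no sign. Even with purely glutamatergic labeling, many of the largest may belong to unconnected pairs in which one cell fires and the other stays quiet.

1. If spike timing is reliable and delays vary, rescore across lags in 1 ms frames and locate each cross-correlation peak. Genuine synapses can read negative at other lags.
2. At the chosen lag, count bins with both cells active (a), neither (b), source alone (c) and target alone (d). Give the score the sign of ab − cd, which separates firing from silence.
3. Record the tail's negative share and keep only positives. This usually helps most, because negatives push up the detection threshold. They do not demonstrate inhibition.
4. Power-transform to minimum skewness, then regress on the source's outgoing mean times the target's incoming mean, omitting that pair. Keep the residuals, which discount cells that score highly with everyone.
5. Set the cutoff using simulated recordings with our frame rate and detection errors, because lag scanning combined with these corrections has not been validated.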